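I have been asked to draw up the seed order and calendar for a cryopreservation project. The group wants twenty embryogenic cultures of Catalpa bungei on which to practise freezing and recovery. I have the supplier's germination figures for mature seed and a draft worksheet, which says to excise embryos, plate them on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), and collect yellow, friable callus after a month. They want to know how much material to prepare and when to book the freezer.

I must replace the induction medium with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). The worksheet's recipe will probably leave these embryos with only brown, dying callus, however much seed I buy.

I'll also rewrite the selection rule to save green, compact callus, which roughly half the explants should form in darkness. It needs two further media. On DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days, I expect about half to turn yellow-green. Those pieces must then leave DKW for 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where perhaps a sixth will become embryogenic.

My planning yield is therefore 1/2 × 1/2 × 1/6, or about 4%. Twenty cultures means around 500 explants if I don't divide any callus, and a freezer booking next month would be too early.

Those rates rest on a single genotype. I'll take a pilot batch all the way to embryos before committing to the full order.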